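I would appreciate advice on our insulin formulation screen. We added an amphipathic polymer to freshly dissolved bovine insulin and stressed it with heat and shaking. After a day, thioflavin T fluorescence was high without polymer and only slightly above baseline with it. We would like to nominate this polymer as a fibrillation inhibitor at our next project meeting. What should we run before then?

Most people would first repeat the plate across several polymer doses. However, a polymer that blocks dye binding could also give a convincing dose response while fibrils keep growing. Amphipol can hide Aβ42 fibrils from the dye, possibly by coating them, though your mixture needs its own check.

Once the control has fibrillated, image time-matched insulin samples with and without polymer by negative-stain electron microscopy, alongside polymer alone. Compare several fields. Plentiful fibrils mean the dye is under-reporting, whereas their absence supports inhibition. Until then, claim only reduced fluorescence.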